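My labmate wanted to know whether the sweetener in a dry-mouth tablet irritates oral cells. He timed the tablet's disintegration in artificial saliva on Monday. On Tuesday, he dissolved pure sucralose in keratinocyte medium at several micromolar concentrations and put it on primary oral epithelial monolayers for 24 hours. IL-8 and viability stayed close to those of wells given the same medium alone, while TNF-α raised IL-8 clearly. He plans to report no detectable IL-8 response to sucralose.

Keep the medium control and report the result as planned. Extra vehicle work is called for when artificial saliva reaches the cultures. Even a recipe containing only salts can push up epithelial IL-8 in healthy-looking monolayers, creating a background that imitates or hides a product response. Here, saliva was used only in the disintegration test. The cells received sucralose dissolved straight into their medium, so the sweetener is the only difference between treated and control wells. Titrating saliva would tell him nothing about that comparison.

For each independent experiment, he should divide mean IL-8 at each dose by mean IL-8 in medium alone. He can then summarize the log ratios with confidence intervals, which show how large an increase the data could have missed. Absolute concentrations, viability and the TNF-α response belong in the same figure, since the last shows that the cells were able to react.

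His claim should cover sucralose at these doses and this exposure time in the donors tested, as the cells never met the whole tablet.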